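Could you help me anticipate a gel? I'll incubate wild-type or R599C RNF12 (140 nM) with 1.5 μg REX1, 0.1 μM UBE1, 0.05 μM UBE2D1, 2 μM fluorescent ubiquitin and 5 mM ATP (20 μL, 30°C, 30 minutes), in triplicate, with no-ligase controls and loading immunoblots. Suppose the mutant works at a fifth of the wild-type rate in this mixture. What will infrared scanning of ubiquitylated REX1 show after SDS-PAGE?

A misleading gel would show similar signals for both ligases, even with clean no-ligase lanes and equal loading. Working backwards, the step those controls cannot see is the reaction reaching a plateau before 30 minutes, allowing the mutant to catch up.

The mixture contains 40 pmol of ubiquitin and roughly 40 pmol of REX1, if untagged, so depletion is possible, especially with chain formation and RNF12 autoubiquitylation. However, erasing the difference requires the mutant to approach completion too. The wild type would then have to finish in about six minutes, requiring roughly seven transfers per minute from each molecule of the 1 pmol of E2. That is demanding for this dilute system, so partial compression is more likely. In a rough first-order model, a wild-type reaction at 50% completion gives a mutant signal about a quarter as strong. Even at 90% completion, the mutant signal is only about 40% as strong.

A different E2 could change the size of the defect, but the fivefold difference is specified for this mixture with UBE2D1. The choice of E2 therefore limits generalization without affecting this prediction.

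The scan should show a strong ladder or smear above unmodified REX1 for the wild type, a clearly fainter one with fewer high-mass products for R599C, and essentially none without ligase. The mutant signal will probably be roughly 20 to 40% of wild type. A short time course would be needed to report that as a rate ratio, and a no-REX1 lane would identify overlapping RNF12 autoubiquitylation.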